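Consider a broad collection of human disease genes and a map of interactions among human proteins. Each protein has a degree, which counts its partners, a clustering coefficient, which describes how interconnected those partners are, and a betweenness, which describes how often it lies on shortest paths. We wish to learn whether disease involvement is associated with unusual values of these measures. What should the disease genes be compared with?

Begin with how genes enter the collection. Disease genes come disproportionately from certain biological processes, and some processes occupy distinctive network positions. Let D be a summary of a measure for disease genes, R its value for random genes, and M its value for non-disease genes with the disease set's functional makeup. Then

D − R = (D − M) + (M − R).

The last term arises without any disease genes, so D − R cannot be read as a property of disease. In human interaction networks, D − M is usually smaller in magnitude than D − R and can have the opposite sign, though it often remains significant. We therefore need to estimate M.

First fix the network by removing self-interactions and proteins with degree above 500. Next define function using Gene Ontology biological process annotations, excluding electronic (IEA) and interaction-derived (IPI) evidence. Retain terms annotating at least 500 genes whose children each annotate fewer than 500, and analyze only annotated genes.

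If each gene had one term, we could sample term by term. Since genes have several, adding one changes several counts, and we must fit them jointly. With d(t) disease genes and c(t) control genes under term t, define

E = Σ [c(t) − d(t)]², summed over terms.

Draw a non-disease set of the disease set's size. Propose random single-gene swaps with the non-disease pool, accept those that lower E, and stop at E = 0 or 100,000 steps.

Repeat for 1,000 matched sets, and draw 1,000 random sets for R. Inspect fit and overlap, because matching somewhat reduces variety. Take D as the 25th, 50th and 75th percentile of each measure in turn, and obtain empirical p-values from the fraction of control sets at least as extreme.

D − M could still include the effect of extra study of individual disease genes, but it discounts their functional makeup. Report which gaps shrink, reverse or persist, and base the disease claim on D − M.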